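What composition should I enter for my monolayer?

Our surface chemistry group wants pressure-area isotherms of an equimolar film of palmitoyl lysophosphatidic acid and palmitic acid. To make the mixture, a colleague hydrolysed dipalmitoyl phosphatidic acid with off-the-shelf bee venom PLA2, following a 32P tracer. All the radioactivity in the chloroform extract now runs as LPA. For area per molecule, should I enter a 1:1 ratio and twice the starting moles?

You may be spreading three lipids. That enzyme can strip phosphate from some of the new LPA, producing monopalmitin, which is itself surface active. It stays in the chloroform while its former label goes into the water, so the tracer cannot establish your ratio. The phosphatase explanation is inferred from work on a different PA, with no established percentage, so test your digest.

Run a little extract in 60:40:1 hexane/diethyl ether/acetic acid alongside monopalmitin, dipalmitin and palmitic acid, then spray with primuline. Also have your colleague repeat the reaction with and without enzyme and separate aqueous phosphate from LPA chromatographically. The difference in phosphate counts, divided by input counts, is f. If everything passed through LPA, the ratio of LPA to monopalmitin to palmitic acid is (1 − f):f:1 before extraction, which can shift it further.

For a defined film, isolate the LPA by preparative TLC, check a sample by staining, measure it by phosphate assay and add an equal molar amount of palmitic acid yourself.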